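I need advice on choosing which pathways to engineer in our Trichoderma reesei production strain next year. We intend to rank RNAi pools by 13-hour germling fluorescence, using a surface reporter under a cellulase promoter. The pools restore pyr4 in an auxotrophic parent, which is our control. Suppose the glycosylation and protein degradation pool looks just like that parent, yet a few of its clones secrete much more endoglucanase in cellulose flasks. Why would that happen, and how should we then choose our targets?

A library of that kind can look like its parent as germlings while containing hypersecretors, so your ranking could discard useful pathways. The reason is not known. These pathways may affect the reporter only once secretion is heavy. Alternatively, transformants with restored pyr4 may simply fare better on cellulose than your auxotrophic control. You need to exclude that possibility before crediting any gene.

Obtain a marker-matched parent and allow about an extra week to examine protoplasts from induced mycelium. These can remain fluorescent after wall digestion and reveal a brighter subpopulation.

1. Grow fresh spores of the pool and matched parent for 24 hours in minimal medium with 2% glucose.
2. Move one-tenth volume into minimal medium with 2% microcrystalline cellulose, and shake at 160 rpm for 72 hours.
3. Digest at 30 °C in osmotically stabilized buffer with 10 mg/mL lysing enzymes and 1 mg/mL cellulase. Filter once protoplasts are plentiful.
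4. Gate for size and sort the brightest singly into minimal medium with 2% glucose and 1 M sorbitol. About two-thirds can be lost, so take three times what you need.
5. Regenerate with gentle shaking for 96 hours at 28 °C, then put 10 µL on potato dextrose agar.
6. Induce for five days in flasks with 2% microcrystalline cellulose and assay endoglucanase. Divide by mycelial protein, since residual cellulose spoils dry weights.

Nobody knows where the protoplast signal resides, so brightness alone cannot establish secretion. Sorting is also not a proven improvement on random picking, so test about 20 bright and 20 random clones. If the protoplasts match the control, harvest later, and then try random clones.

Profile your other pools at both stages too, without assuming that they behave the same way. Choose next year's targets from the constructs in clones that beat the matched parent in flasks, including your original hits if they pass.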